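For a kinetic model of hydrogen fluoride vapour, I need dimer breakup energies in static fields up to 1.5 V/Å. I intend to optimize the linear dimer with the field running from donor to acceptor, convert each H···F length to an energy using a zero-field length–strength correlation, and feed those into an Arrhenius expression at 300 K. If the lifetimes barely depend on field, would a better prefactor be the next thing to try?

**Best answer:** Upstream of the prefactor, you are carrying a calibration into conditions it wasn't built for. "Shorter means stronger" is an empirical association between two different properties. Introduce a new way of changing one, and the other may not follow, leaving the calibration to return much the same answer every time.

The field is that new influence. It polarizes the donor and increases the attraction, clearly so beyond about 0.5 V/Å, but this dimer's contact length happens to level off until roughly 2 V/Å. Your conversion would miss the extra binding, and the exponential would magnify the omission into high-field lifetimes that are too short. Adjusting the prefactor would only disguise it.

Calculate the binding energy directly at each field. The fragments remain in the field after separating, so optimize them there with dipoles aligned, and subtract the dimer's energy from their sum. Using zero-field fragments would swing you toward overbinding. Take CCSD(T) energies to the basis set limit, and keep the linear conformer throughout, including at zero field, for a consistent trend.

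As a check, the donor stretch should move increasingly red as binding rises at the higher fields. Don't turn that shift into a replacement calibration, since the agreement is qualitative and can fail near 0.5 V/Å. Build the rates from the computed binding energies.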